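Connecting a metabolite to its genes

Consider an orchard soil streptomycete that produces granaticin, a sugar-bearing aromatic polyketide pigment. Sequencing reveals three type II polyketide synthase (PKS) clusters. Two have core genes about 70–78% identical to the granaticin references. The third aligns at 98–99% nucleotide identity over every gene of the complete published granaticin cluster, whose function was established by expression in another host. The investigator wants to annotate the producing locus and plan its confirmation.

Most people would choose the best match, and here they would be right. That choice becomes unsafe when several candidates match only moderately, over core genes or putatively assigned fragments. Such scores mainly trace ancestry, and a lower-ranking cluster with the distinctive tailoring genes should then be considered first as the source of the whole molecule. In this example, however, the match is nearly identical across a complete, experimentally verified cluster. It already includes the sugar genes, and the other two candidates give no reason for doubt.

The work proceeds in the ordinary way.

1. Annotate the third cluster as the granaticin locus, recording the reference, identity and coverage. Check that the minimal PKS and tailoring genes have intact reading frames, and state that the assignment rests on homology.

2. If experimental confirmation is needed, compare transcripts or proteins from the three clusters in producing and nonproducing cultures. The assigned cluster should track the pigment. Should it fall silent, overexpress a SARP family activator in several media beside an empty-vector control.

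3. Inactivate its ketosynthase or chain length factor. Confirm that granaticin disappears and that an intact copy of the gene restores it.

4. To demonstrate sufficiency, express the whole cluster in another host, both with and without the activator. Failure to produce may simply reflect poor expression and does not imply a partner cluster.

During these assays, include possible mycothiol-derived N-acetylcysteine adducts in the mass search, adding 163.03 Da to the parent, or 161.01 Da for the oxidized form. Their formation can depend on genes elsewhere and does not challenge the annotation.

How often homology ranking fails is unknown, and experience differs between laboratories. Readers should inspect the full alignment for their own strain and use step 3 when they need proof.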